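When two measurements draw on different parts of a population or profile, their difference can be mistaken for a change in the whole.

Pooled lung-function equations show this, probably. They give each ancestry group one weight across all ages, although groups with larger lung volumes dominate the oldest data. Decline with age consequently seems slower than in the group-specific equations.

Replication origins offer a firmer case. Their strength is read from newly made DNA at one point on a peak. A deletion that brings this point nearer the summit makes the origin look stronger.

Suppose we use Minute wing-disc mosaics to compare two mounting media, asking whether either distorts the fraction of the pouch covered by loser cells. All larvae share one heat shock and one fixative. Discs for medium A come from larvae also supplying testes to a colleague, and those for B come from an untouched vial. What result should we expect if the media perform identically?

| Case | Comparison | What else shifts |
|---|---|---|
| Lungs | Ages | Ancestry mix |
| Origins | Constructs | Measured position |
| Discs | Media | Proportion of males |

Expect lower coverage in A, which would be wrongly blamed for shrinking the clones. The analogies identify the imbalance, but its direction has to be known: Minute cells cover substantially less of the pouch in males. If M and F are the male and female means, A gives M, while B gives about (M + F)/2.

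The unexplained gap remains with autosomal FLP and is absent in neutral clones. Divide males from the same vial between both media. Don't interpret their low coverage as stronger competition, since border apoptosis shows no detectable sex difference and needs its own measurement.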